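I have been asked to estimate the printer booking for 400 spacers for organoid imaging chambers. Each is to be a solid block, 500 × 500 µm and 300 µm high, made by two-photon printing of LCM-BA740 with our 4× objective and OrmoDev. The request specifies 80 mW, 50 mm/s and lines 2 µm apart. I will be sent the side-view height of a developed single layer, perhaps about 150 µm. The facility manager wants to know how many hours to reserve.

My estimate depends mostly on the number of layers, so I need the right spacing before I do any arithmetic. Dividing 300 by 150 would give two layers, but at these settings a single layer's height is about five times the usable spacing. I would be booking time for squat, malformed or missing spacers, and I could not compensate with power. I will budget for 30 µm spacing, which means ten layers.

Scanning time per layer is the area divided by the product of line spacing and speed. That is 0.25 mm² divided by (0.002 mm × 50 mm/s), or 2.5 seconds. Ten layers on 400 spacers take 10,000 seconds, about 2.8 hours, where the two-layer calculation would promise only 33 minutes. At 150 mm/s, which also works with 30 µm spacing at 80 mW, scanning falls to about 56 minutes. Stage moves and line turnarounds come on top.

These spacers are broader than the usual 100 µm square test block, and the size of the gap is not established for other part sizes, so I will set aside one slide before fixing the booking.

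1. At 80 mW and 150 mm/s, I will print a single layer on the glass and full-size spacers at 30, 15, 6 and 3 µm spacing, timing each one.

2. I will develop them just as I would the batch and examine them from the side.

3. I will note their shapes and divide each height by 300 µm. Overshoot matters for a spacer, and tighter layers add height.

4. If both the single layer and the 3 µm block are lost, I will sort out exposure or adhesion and repeat.

I will then take the widest spacing that gives an intact spacer with a ratio near one. If that is 30 µm, I will reserve about an hour of scanning plus the measured overhead. If it is tighter, I will reserve 400 times that spacer's print time, plus setup.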